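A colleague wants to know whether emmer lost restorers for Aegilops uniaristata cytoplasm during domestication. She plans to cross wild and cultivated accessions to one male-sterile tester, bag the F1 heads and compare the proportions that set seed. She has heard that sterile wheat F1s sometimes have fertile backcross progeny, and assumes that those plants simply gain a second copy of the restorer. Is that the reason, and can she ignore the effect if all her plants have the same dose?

Backcross the sterile F1s from both groups before counting any as a loss. In Aegilops kotschyi cytoplasm with the Pavon 1RS.1BL tester, some nearly seedless F1s give backcross plants setting about 2 seeds per spikelet. Both generations have one copy of the restorer chromosome, 1B, which rules out her dosage explanation. The real reason is unsettled. The F1 background might suppress an ordinary restorer, or a weak allele might be adequate only among mostly tester genes.

Whether emmer in uniaristata cytoplasm behaves likewise is something she needs to check, since a difference in expression could pass for gene loss. She should pollinate sterile F1s with the tester's maintainer and score bagged progeny beside single-copy restorer, sterile and normal-cytoplasm controls. She can select carriers of the emmer segment where the restorer's position is known, and otherwise score large families plant by plant. Families that stay sterile warrant another backcross and a second tester.

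She should count accessions that recover as carriers, without grading their alleles, and only then compare wild with cultivated emmer.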